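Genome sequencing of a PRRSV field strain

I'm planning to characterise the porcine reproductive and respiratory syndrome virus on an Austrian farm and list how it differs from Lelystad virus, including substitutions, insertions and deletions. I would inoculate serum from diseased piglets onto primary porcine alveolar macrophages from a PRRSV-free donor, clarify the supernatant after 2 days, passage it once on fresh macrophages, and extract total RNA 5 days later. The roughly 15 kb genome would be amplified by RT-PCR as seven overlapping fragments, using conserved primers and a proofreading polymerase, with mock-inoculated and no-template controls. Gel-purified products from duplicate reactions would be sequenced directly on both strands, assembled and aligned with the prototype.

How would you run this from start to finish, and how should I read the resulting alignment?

The virus is cultured before sequencing, which raises the question of whether a deletion could be a culture artefact. That is mainly a concern with prolonged passage or adaptation to lines such as MARC-145. Here it spends about a week, over two passages, in its natural host cell, and direct sequencing reports the majority sequence. A new deletion is very unlikely to take over in that time, so the consensus should represent the farm strain.

Proceed as planned. Confirm that the isolate is RT-PCR positive and the controls negative, amplify the seven fragments, and sequence both strands by primer walking. Trim primer sequences, check that duplicates and overlaps agree, and record reproducible double peaks as mixed positions. Use RACE if you need the extreme ends.

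Align with Lelystad virus, then report nucleotide and amino acid identity for each ORF and list substitutions, insertions and deletions by prototype coordinates. Expect most length variation in nsp2 and the ORF3/ORF4 overlap. Read well-supported differences, including deletions, as features of the field strain.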